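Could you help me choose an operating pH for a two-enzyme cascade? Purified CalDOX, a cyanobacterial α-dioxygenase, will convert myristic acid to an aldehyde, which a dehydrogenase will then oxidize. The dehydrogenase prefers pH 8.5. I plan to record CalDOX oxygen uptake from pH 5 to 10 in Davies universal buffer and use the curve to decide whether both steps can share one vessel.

Change the buffers before you collect that curve, because it could make you reject a workable cascade. In Davies buffer, purified CalDOX shows weak activity at pH 7 and nothing detectable elsewhere. In suitable single buffers, it stays near maximal from pH 6 to 9, which includes your dehydrogenase's preference. Avoid 0.1 M sodium phosphate too, since it gives much lower rates than acetate or Tris at the same pH.

Prepare sodium acetate for pH 5–6, Tris–HCl for pH 7–9 and glycine–NaOH for pH 9–10, each at 0.1 M. Measure initial oxygen uptake at 25 °C with 2 mM myristic acid, 1% (v/v) Triton X-100 and a fixed amount of enzyme. Verify the reaction pH, particularly in acetate at 6 and Tris at 7, where buffering is weak. Draw a separate line for each buffer, retaining both pH 9 points.

Use Tris–HCl at pH 7 for routine CalDOX checks, and judge pH compatibility with the dehydrogenase from the Tris rate at pH 8.5.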